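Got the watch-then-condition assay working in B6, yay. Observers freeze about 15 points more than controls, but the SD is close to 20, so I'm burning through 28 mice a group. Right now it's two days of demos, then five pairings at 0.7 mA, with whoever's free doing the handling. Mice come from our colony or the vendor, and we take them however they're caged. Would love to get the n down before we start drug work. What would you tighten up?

I'd standardize housing and source first, because social history affects observational learning. Use one source and substrain, aged 8 to 12 weeks, in same-sex groups that have been stable for two weeks, with cagemate demonstrators. Exclude singly housed mice and fighting cages. Keep observers grouped before and between demo days too, since in B6 even isolation starting the day before can weaken their later conditioning, though this is less certain in adults.

Then have one person handle them by tunnel or cupping, two minutes daily for five days, and test at a fixed time.

Five pairings at 0.7 mA may also let controls catch up, so pilot three at 0.4 to 0.5 mA. Your existing trial-by-trial data will show where the gap peaks, and splitting them by source, housing and handler may reveal the main culprit.

At 80% power, an SD of 15 needs about 17 per group, and 12 needs about 11. Detecting a partial drug effect will take more.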